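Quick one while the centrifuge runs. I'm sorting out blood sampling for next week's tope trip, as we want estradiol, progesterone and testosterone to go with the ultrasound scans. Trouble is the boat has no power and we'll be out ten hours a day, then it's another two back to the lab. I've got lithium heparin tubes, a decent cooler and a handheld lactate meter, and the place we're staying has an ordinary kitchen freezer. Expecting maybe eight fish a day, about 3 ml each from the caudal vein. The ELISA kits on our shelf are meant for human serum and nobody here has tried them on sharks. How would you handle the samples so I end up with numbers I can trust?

I'd keep the heparinised blood chilled, spin it each evening and freeze the plasma. These steroids generally tolerate twelve hours in cold whole blood, so your bigger risk is the unvalidated human kits.

- On deck, bleed promptly, invert gently and record time from hooking. Read lactate immediately as an index of capture stress. Keep tubes near 4 °C, with a towel between them and the ice so they don't freeze and haemolyse.
- Each evening, spin at about 1,500 g for ten minutes, taking a small centrifuge to your lodging if needed. Expect roughly 2 ml of plasma, enough for three or four aliquots.
- The kitchen freezer is fine for the week at around −20 °C. Pack samples at the back between ice packs to buffer defrost cycles, transport them frozen and move them to −80 °C if available.

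The hormones are identical in sharks and humans, but shark plasma and its binding proteins can distort direct assays. Validate each kit on pooled plasma before running individual fish:

- Extract twice with about five volumes of diethyl ether or ethyl acetate in a fume hood, dry down and reconstitute in the kit's zero standard or a compatible buffer.
- Check that serial dilutions run parallel to the standard curve, and that spikes added before extraction give about 80 to 120% recovery.
- Run duplicates, with a pool on every plate, aiming for CVs below 10% within plates and 15% between them.

If a kit fails, switch to a multispecies kit intended for extracts, or send plasma for LC-MS/MS, which is also the best cross-check.

To test the delay, split a few samples from the day's last fish, spinning half on return and half after another twelve hours chilled. Close agreement is good reassurance that holding time isn't driving your results.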